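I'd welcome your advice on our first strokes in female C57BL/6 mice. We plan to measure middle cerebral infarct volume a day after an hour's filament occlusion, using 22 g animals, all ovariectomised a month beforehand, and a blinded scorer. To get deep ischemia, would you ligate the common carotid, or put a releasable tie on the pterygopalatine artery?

The estrous cycle is the usual concern, but ovariectomy removes it.

I would think about how much each intervention takes away. A broad change can remove something you were counting on, because one part often serves several needs. Yeast researchers strip the lysines from a fluorescent protein to prevent its tagging for destruction, yet it then accumulates poorly, possibly because its folding suffers too.

Carotid ligation is your broad change. Where the posterior cerebral artery has no basilar connection, as in about half of this strain, it needs the carotid. You could be reporting two injured territories as one.

Choose the pterygopalatine tie, which limits collateral flow, and keep the common carotid open. In young males, even temporary closure can add hippocampal and thalamic infarcts and about double the lesion. Insert through the external carotid stump, with a coating of only 1.5 mm so that it misses the posterior artery's origin, and release the tie after withdrawal. Findings vary between laboratories, and I am extrapolating to females, so run a pilot. Look for a Doppler drop above 80% and undamaged posterior structures on sections.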